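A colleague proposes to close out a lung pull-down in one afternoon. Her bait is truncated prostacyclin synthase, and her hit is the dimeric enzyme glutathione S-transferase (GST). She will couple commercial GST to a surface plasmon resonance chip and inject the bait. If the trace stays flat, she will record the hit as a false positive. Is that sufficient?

Chip-bound commercial GST binds this bait only after a brief pH pulse halves the immobilized signal, probably because a departing subunit uncovers the site. Her flat trace would therefore not justify rejection.

She should pulse GST alongside an unrelated dimer, restore running buffer, and confirm that both signals halve. Next, she should inject 0.1–1 µM bait and, separately, matching concentrations of an unrelated protein. Comparable binding in either control means stickiness. If only GST and bait show concentration-dependent binding, she should keep the hit, accepting it once a folded monomer made without pulsing also binds specifically.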